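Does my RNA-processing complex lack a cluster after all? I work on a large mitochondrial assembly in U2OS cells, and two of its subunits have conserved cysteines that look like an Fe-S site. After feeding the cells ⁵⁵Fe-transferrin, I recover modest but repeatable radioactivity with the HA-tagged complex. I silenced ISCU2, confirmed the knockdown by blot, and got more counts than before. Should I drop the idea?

Keep the idea, because that result can occur with a real cluster. Without ISCU2, cells sense iron starvation, take up more and deposit it in mitochondria. The excess probably forms aggregates that are collected with your resin. A modest signal is easily buried, so flat or increased counts cannot rule a cluster out. Subtracting a control with the same knockdown has not been validated, and a positive-control pull-down could be contaminated as well.

The decisive change is to silence the subunits that hold the cluster, which can remove the signal without disturbing cellular iron.

1. Put the HA tag on an inducible subunit that supplies no ligands. For background, use an unrelated HA-tagged protein targeted to mitochondria.
2. Silence both candidate subunits, plus those ligating any other cluster in the particle, alongside a non-targeting siRNA. Transfect on days zero and three, add label from day three, induce on day four and harvest on day six.
3. Measure total lysate ⁵⁵Fe per milligram of protein. Continue with the comparison only if conditions are similar.
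4. Purify, count and divide by input protein. Specific binding should exceed background and drop toward it after silencing. Blot for bait and partners, since a disassembled complex also loses counts.
5. Add back RNAi-resistant wild-type or cysteine-substituted subunits and assay function and assembly. A mutant's failure is meaningful only if it is expressed and the wild type rescues.

Success supports specific iron binding and a need for those cysteines. Cluster type takes spectroscopy or a structure. ISCA2 depletion avoids the overload, but a drop would not prove [4Fe-4S], since the dependence can be indirect.

The iron accumulation is well established, but evidence for the resin artifact and this alternative is thin, and labs have had mixed results. Check yours by counting lysate and control resin with and without ISCU2 knockdown.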